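Ordinary-looking bacteria in a fish tank might persuade you that last fortnight's antibiotics did nothing. Yet low doses can shift the water's community, which resembles controls again soon after dosing stops, possibly because water changes flush out both drug and microbes.

You could misjudge yeast in a similar way. Hold mutants with few DNA breaks in meiotic arrest, and some eventually pair their chromosomes well, probably by accumulating more breaks. By different routes, waiting has removed an early difference in both cases.

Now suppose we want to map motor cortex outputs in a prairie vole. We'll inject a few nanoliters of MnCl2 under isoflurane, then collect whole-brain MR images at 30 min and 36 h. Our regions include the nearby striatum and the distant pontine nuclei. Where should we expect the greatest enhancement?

Notice that we start a process and then look away for a day and a half, during which turnover can undo it. Our injection corresponds to the antibiotic course, and the wait to the washout or arrest. The tank is the closer match, since manganese can be cleared. Any early target could look faint, and we might dismiss a substantial pathway.

So don't bet on the pons just because it is far away. After mouse cingulate injection, the distant locus coeruleus enhances by 6 h and wanes by 24 h, probably as its source runs out. The nearer globus pallidus and substantia nigra go on brightening, possibly through relays. In voles, early brainstem fading is a suspicion to test. Pilot scans before injection and at 30 min, 3, 6, 12, 24 and 36 h, following the injection site too, should show when to measure each target.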